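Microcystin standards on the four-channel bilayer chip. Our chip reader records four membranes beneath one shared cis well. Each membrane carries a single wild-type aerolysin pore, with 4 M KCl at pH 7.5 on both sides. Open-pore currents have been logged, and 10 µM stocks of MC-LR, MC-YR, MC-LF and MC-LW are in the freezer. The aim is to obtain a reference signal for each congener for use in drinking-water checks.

1. Run each standard separately, diluting MC-LR, MC-YR and MC-LF 200-fold to 50 nM in the well, and MC-LW at least 400-fold to 25 nM or below. Aerolysin catches and retains these molecules so well that heavier loading produces two-level, often persistent blocks. One overloaded well can spoil all four channels.

2. Apply 160 mV throughout. At 100 mV, MC-LF and MC-LW occupy the pore too long to give adequate counts.

3. View every channel before changing the dose, because the event counter cannot distinguish an idle pore from a clogged one. For stepped or stuck signals, dilute and verify the voltage. For occasional clean signals, wait.

4. On first use, also try half the concentration and confirm that event shapes stay the same. The recommended amounts rest on little evidence.

5. Acquire over 500 events per congener from at least three pores, since peaks may lie just two percentage points apart.

6. From open current I₀ and blocked current I, compute 100 × (I₀ − I)/I₀ and fit Gaussians. This blockade, usually 40–60%, separates congeners better than duration does.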